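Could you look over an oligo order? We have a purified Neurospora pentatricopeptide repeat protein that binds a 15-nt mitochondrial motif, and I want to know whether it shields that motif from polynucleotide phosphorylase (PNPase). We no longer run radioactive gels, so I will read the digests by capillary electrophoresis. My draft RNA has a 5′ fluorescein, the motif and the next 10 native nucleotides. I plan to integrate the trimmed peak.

Change the order so that the RNA ends 0–1 nt after the motif, with a 3′ hydroxyl. Those ten nucleotides could let PNPase engage and push through your protein, leaving no trimmed peak for any detector to find.

Bind, digest, and divide the full-length peak area by that of a protein-only sample. Include BSA and nonbinding RNA controls, which should both be degraded. Map the boundary separately, using tailed RNA and Dis3.

Evidence for this tail effect is thin and varies between labs, so check it by running your draft RNA alongside.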